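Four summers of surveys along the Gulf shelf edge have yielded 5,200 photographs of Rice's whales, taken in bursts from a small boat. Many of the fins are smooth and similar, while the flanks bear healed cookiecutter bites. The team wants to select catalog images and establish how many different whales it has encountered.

Keep frames with readable detail whatever their angle or range, and grade body marks separately from fins. This follows from how each feature reaches the camera.

During a burst, the whale's orientation changes. Its fin is roughly a flat plate, whose outline compresses away from broadside. Its scars are craters, which can become more conspicuous at a slant, probably because their walls are shaded. Screening for broadside fins can thus remove the only link between two sightings, turning one whale into two.

Both features need sharpness and tonal separation, which gives the first formula: body grade = focus + contrast. From best to worst, focus scores 1, 4 or 9, and contrast scores 1, 3 or 9.

Outlines need two further terms: fin grade = body grade + angle + visibility. Angle scores 1 (perpendicular), 2 (slight) or 9 (oblique), and visibility scores 1 (complete) or 8 (obstructed).

A flawless oblique image consequently earns 2, excellent, for scars but 12, poor, for its fin. Keep it.

The oblique benefit rests on limited observation, so trace familiar scars through your bursts to see where they remain legible.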